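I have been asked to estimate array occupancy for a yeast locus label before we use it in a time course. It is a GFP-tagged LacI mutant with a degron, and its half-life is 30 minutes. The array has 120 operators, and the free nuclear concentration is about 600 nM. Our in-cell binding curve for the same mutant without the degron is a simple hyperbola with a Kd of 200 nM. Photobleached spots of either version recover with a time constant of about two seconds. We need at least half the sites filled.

Before borrowing the stable protein's Kd, I should ask whether degradation empties sites at a meaningful rate. It does when a binder stays on DNA long enough to be destroyed there, as tightly binding LacI can. The apparent Kd then rises by 1 + kdeg/koff, where kdeg is the degradation rate constant and koff is the dissociation rate constant. In that situation I would want stable protein from a weak promoter.

This mutant, though, exchanges in about two seconds, with or without the degron. That puts koff at roughly 0.5 per second, or higher if diffusion and rebinding slow the recovery. The half-life gives kdeg = ln 2/1,800 seconds, or about 0.0004 per second. The factor is therefore about 1.001. Practically every bound molecule leaves on its own before it can be degraded, so the ordinary equilibrium calculation applies.

1. I take the Kd of 200 nM, which was measured in cells and so already reflects the nuclear environment.
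2. I use the free concentration of 600 nM directly. It already includes the degron's effect on how much protein is available.
3. I calculate occupancy as C/(C + Kd) = 600/(600 + 200) = 0.75.
4. I convert that to molecules. At two per operator, a full array holds 240, so I expect about 180 in the spot.
5. I check the margin. Half occupancy requires 200 nM, so the free concentration could fall threefold before we reach our limit.
6. I will take the usual test images at the planned exposure, with unlabelled cells for autofluorescence, to confirm that the spots are easy to follow.

My answer is that about three quarters of the sites should be filled, which meets the requirement. I see no reason to reclone, and we will run the time course with the degron construct as it is.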